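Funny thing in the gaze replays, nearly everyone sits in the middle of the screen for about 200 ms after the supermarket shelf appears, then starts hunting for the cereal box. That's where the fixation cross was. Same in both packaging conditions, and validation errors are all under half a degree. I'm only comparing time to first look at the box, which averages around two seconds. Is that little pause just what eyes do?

Yes, that's just what eyes do. It takes about 200 ms to take in a new scene, choose somewhere to look and launch the first saccade, and people wait in the middle because that's where your cross put them. They are already picking up the shelf's layout and likely targets during that time. With the same pause in both conditions and validation errors under half a degree, there is nothing to fix.

You can go ahead with the comparison, with a few routine choices:

- Measure time to first look from shelf onset and leave the pause in. It is part of normal search, and subtracting the same amount from both conditions wouldn't change the difference.
- Use the same area of interest rule for both packages. A margin of about half a degree to one degree suits your accuracy, provided it doesn't spill onto neighbouring products.
- Expect a long tail of slow trials, so analyse log times or each participant's median.
- Report how often the box was never fixated in each condition, because silently dropping those trials can flatter a package that is hard to find.

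For the write-up, the pause is usually called initial saccade latency or search initiation time, and one sentence saying it was about 200 ms in both conditions is plenty.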